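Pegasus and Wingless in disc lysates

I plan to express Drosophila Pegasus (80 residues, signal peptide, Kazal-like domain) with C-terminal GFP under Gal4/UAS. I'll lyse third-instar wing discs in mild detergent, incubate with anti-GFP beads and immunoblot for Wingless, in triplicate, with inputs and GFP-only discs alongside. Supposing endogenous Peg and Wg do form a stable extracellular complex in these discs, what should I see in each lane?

Co-immunoprecipitation works best on soluble complexes that survive dilution and washing, with an accessible tag. Wingless is less convenient than a typical cytosolic protein because it is lipidated and associates with membranes and heparan sulphate proteoglycans. However, mild detergent should release a useful fraction, and cell-associated extracellular material comes along with the dissected discs. Since the complex is assumed stable, these properties should mainly limit yield.

The tag deserves consideration, as GFP is about three times the size of Peg. To erase the signal, it would have to prevent folding or block binding in nearly all fusion molecules. That is unlikely, because Kazal-like domains are compact and disulphide-stabilised, GFP folds independently, and its C-terminal position leaves the signal peptide free. Overexpression should also help the fusion compete with native Peg.

A practical concern is that Wg runs at roughly 50 kDa, close to IgG heavy chain. Nanobody beads avoid this overlap, and the GFP-only lane would reveal it with conventional beads.

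Both input lanes should therefore show Wg at broadly similar intensity. The Peg-GFP pull-down should show a Wg band, probably representing a small fraction of the total, while the GFP-only pull-down should show little or none. Reprobing for GFP should reveal the fusion at roughly 33–35 kDa and free GFP at about 27 kDa in their respective inputs, each enriched on the beads. This pattern would support association, although a whole-disc lysate cannot establish that binding is direct or occurred outside cells.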